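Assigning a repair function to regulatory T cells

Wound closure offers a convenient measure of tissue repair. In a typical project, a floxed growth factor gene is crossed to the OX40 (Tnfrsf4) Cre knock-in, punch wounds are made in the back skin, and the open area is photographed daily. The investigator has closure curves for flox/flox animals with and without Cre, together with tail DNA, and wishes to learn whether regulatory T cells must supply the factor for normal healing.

These animals should be regarded as combined T cell and keratinocyte knockouts. The driver recombines extensively in uninjured epidermis and hair follicles, the very tissues that resurface a wound. Littermates lack both deletions and cannot show which one matters. Attribution requires mutant T cells within Cre-negative skin, obtained as follows.

1. Pass a single Cre copy through the mother, since recombination is frequent in the male germline, and include a Rosa26 reporter.
2. Inspect reporter expression in unwounded skin sections. Antibody staining for OX40 can be negative in recombined tissue and cannot replace this step.
3. Measure deletion of the target in sorted keratinocytes and T cells, because alleles vary in sensitivity.
4. Make the decisive comparison in marrow chimeras. Reconstitute irradiated, congenically marked, Cre-negative recipients from Cre-positive donors carrying either two floxed or two wild-type alleles. Allow eight to twelve weeks and verify chimerism before wounding.
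5. Choose Rag-deficient recipients if surviving host T cells might supply the factor. To rule out other marrow-derived lineages, transfer purified T cells, in large numbers to restrain lymphopenia-driven activation.
6. Place wild-type marrow in mutant and control recipients to test the epidermis.

A healing defect of T cell origin travels with the donor, whereas one that stays with the recipient implicates skin. If unwounded mutants develop lesions, persistence on a Rag-deficient background shows that T cells are dispensable. Enlargement confined to skin-draining nodes also suggests a cutaneous cause.

Tail DNA should yield a substantial deleted band from epidermis, a floxed band from deeper tissue and no wild-type band. Before rejecting an animal as germline-deleted, test its sorted B cells and its Cre-negative littermates.

This band pattern is inferred, and the underlying evidence is limited to reporter imaging and one floxed gene in one line. Intact mice may serve if keratinocytes retain the allele, or if losing it there demonstrably leaves closure unchanged.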